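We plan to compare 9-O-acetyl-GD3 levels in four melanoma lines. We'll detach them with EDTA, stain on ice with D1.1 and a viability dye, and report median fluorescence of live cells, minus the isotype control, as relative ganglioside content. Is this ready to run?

Sticky dead cells are the usual worry, but your viability gate handles those. I'm more interested in the fact that you name the molecule behind a signal without ever separating the candidates. People often skip separation because they expect processing to erase the signal, although detection may need only a small remnant. Spiders kept for years in strong ethanol at room temperature can still yield RNA sequences, probably because dehydration slows decay and fragments suffice.

Your remnant would be a sugar on protein. Protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer, and in pre-B leukaemia lysates D1.1 detects many bands, including one near 75 kDa and one near 100 kDa attributed to sialylated nucleolin. In your lines this is only a suspicion, but it could inflate the estimates and reorder them.

First lyse each line in 1% Triton X-100 at pH 7.4 and blot with D1.1 and the isotype control. Specific bands would mean that staining cannot be credited solely to lipid. Base your ganglioside ranking on thin-layer immuno-overlay of lipid extracts prepared without alkali.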